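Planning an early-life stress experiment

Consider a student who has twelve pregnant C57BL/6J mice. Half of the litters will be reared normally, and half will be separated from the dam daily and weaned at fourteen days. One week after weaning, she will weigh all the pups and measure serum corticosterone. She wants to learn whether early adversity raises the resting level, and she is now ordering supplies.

Choose the weaning diet first, because it can determine whether corticosterone rises. Soft foods are not interchangeable. To study adequately nourished pups, feed moistened complete chow, expect nearly normal weight and resting corticosterone, and consider testing stress reactivity or behavior. Low-protein, vitamin-free recovery gel alone is likelier to raise the hormone, but it restricts growth, requires suitable humane endpoints, and models combined separation and nutritional stress. Never scale down a gel effect to predict a chow effect. Since support comes from one strain and age, pilot the intended diet against controls.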